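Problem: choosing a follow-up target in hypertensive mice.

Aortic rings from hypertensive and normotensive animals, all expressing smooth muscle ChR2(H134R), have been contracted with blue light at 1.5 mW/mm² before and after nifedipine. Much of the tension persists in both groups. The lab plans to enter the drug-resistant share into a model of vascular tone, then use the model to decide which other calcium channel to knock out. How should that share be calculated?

Likely cause: The resistant tension may come from the stimulus. Under strong illumination, ChR2 seems to let in enough calcium to contract arteries without L-type channels, and it raises intracellular pH. Assigning that tension to a native channel could send you breeding an irrelevant knockout.

Remedy: Hold the modeling until you have done the following in each group, since ChR2 expression may differ.

1. Confirm that 1 µM nifedipine nearly abolishes KCl contraction.
2. Collect seven-minute responses from 0.01 to 7 mW/mm² with and without nifedipine, sampling closely below 0.2.
3. Fit T = Tmax/[1 + (EL50/I)^s], with intensity I, half-maximal intensity EL50 and slope s.
4. Find the highest intensity where T(nifedipine)/T(control) is at most 0.05.
5. Compare the groups below both limits, verifying stable pH if you exceed 0.1 mW/mm².

Interpretation: Resistance that appears only in bright light should not enter the model as a native pathway. Direct entry through ChR2 is inferred from drug effects, so test any suspected native pathway with a stimulus other than light before choosing a knockout.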